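A worm geneticist naturally assumes that an established line carries its founder's mutations. Yet a founder can owe its trait to single copies of two mutations, while its descendants keep only one. Probably that one suffices in two copies, and breeding purges its harmful partner. Reproduction can remove a costly change while the visible trait gives no warning.

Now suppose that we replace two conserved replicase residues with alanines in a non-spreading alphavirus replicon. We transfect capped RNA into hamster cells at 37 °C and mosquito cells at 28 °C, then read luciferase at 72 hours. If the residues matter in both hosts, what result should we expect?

Again, many generations separate what we make from what we examine, and lineages without the cost leave more descendants. Our transcript is the founder, the alanines are the harmful mutation, and RNA copying does the breeding. Worms shed a mutation by segregation, whereas here polymerase errors can undo it. Both lines may stay dim, but one could glow like wildtype, and we would wrongly call the requirement host-specific.

Wildtype sequence can overtake a double mutant within 48 to 72 hours in just one host, without any spread. How often is unknown. So before calling the residues dispensable, collect RNA at 24, 48 and 72 hours, remove template DNA, and sequence RT-PCR products from the input and every sample with signal. If wildtype peaks rise at the altered bases, don't report that luciferase as mutant fitness.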